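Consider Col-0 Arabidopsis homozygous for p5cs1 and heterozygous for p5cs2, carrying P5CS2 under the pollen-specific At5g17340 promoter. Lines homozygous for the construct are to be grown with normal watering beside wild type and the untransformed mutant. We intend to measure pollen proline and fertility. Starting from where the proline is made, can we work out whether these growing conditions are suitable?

Begin with the fact that a promoter determines where and when the enzyme is produced. The proline measured in a tissue therefore depends on which promoter drives P5CS2.

With 35S in this mutant, inflorescence proline is low under normal watering. An experiment needing proline in those flowers calls for 100 mM NaCl twice weekly from flowering onset, with controls treated alike. That restores approximately the unstressed wild-type level. Even then the pollen is not rescued, and 35S is essentially inactive in maturing pollen.

Now substitute the promoter in our plan. At5g17340 drives expression in the pollen itself. Because the lines are homozygous for the construct, every grain inherits it, including those lacking both native P5CS genes. The grains that would otherwise fail can thus make their own proline, and these lines regain pollen proline and fertility without salt.

It follows that the shortfall which justifies salting 35S plants does not apply to this test. Water all three groups normally, and measure pollen proline and fertility as intended.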